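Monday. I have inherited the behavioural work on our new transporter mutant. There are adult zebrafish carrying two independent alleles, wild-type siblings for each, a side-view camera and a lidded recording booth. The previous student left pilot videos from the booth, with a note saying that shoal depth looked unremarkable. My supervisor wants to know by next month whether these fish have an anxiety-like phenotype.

My first thought was to film more shoals in the booth. But if these mutants overreact to being exposed, sheltering them could erase even severe bottom-dwelling, and more replicates would only sharpen a misleading null. Nor can I pick a setup using wild types, which may behave identically in either.

So I will run the open condition next, with the tank uncovered on a table mid-room. I will keep the booth as a second condition, since enclosure can bring out surface-dwelling. Every genotype gets both, with the same tank, water depth and, if possible, brightness.

I need fresh shoals of ten, five minutes of settling and ten of filming. I will score all three depth thirds, treat each shoal as one replicate, and calculate mutant minus wild type in each setting. Subtracting those differences gives the interaction. I can write "negative" only if both settings' intervals exclude a meaningful effect.

Nobody knows how common this masking is, so tomorrow I will also watch the home tanks covered and exposed.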